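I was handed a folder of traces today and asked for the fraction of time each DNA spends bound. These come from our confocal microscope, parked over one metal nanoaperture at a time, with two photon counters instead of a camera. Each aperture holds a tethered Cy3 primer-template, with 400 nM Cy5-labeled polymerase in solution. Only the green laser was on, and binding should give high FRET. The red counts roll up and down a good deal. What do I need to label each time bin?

A quick FRET cutoff would overstate occupancy. Polymerase stuck to the aperture adds acceptor counts even under green excitation, raising the ratio while the DNA sits empty. Real binding also dims the donor, so I must require that drop.

After removing donor blinks and bleaching, I'll take each molecule's upper donor plateau median as D0 and compute A × (D − D0)² from corrected acceptor and donor counts. Sticking alone scores near zero. Each trace gets its own threshold, between baseline and clearly anticorrelated events. Then I'll check that red-only swells stay unbound.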